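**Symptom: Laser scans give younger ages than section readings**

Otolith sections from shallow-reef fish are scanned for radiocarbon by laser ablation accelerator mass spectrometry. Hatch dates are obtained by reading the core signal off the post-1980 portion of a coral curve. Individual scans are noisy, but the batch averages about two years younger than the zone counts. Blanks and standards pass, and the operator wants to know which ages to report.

**Possible cause:** The coral may lie above local fish, however well its curve fits. With any instrument, this makes hatch dates too late.

**Remedy:** Analyse edges of regional archived otoliths with known capture dates in the same way, covering the relevant years. Date them to their formation midpoints and fit a line. The age error is approximately −(coral Δ14C − edge Δ14C) / |slope|, so a coral about 5‰ high could explain the gap. Measure this difference instead of predicting it from the colony's site, and recalculate against the otolith line before rejecting any counts.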